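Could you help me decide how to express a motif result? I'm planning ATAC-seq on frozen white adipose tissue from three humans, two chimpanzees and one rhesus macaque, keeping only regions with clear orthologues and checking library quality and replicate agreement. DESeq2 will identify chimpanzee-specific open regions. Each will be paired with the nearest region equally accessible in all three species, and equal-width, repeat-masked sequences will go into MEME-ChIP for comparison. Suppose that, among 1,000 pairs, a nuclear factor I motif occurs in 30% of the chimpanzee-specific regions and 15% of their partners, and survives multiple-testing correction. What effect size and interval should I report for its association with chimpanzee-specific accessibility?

Let's start with the counts: 300 chimpanzee-specific regions carry the motif, against 150 partners. That gives us a ratio of 2.0 and a difference of 15 percentage points.

Could ignoring the pairing mislead us? The interval depends on how many pairs have the motif in only one member, which must lie between 150 and 450. If partners are independent, we expect 360. The standard error of the log ratio is the square root of that count divided by the square root of 300 × 150, or about 0.089. Even at 450 it only reaches 0.10, so pairing cannot overturn the result.

Next, we might worry that shared regions are more often GC-rich promoters. Choosing neighbours controls the broad genomic setting, though not necessarily the type of element. To explain the whole effect, however, we would need both a large imbalance and at least a twofold difference in motif frequency between types. Some contribution is plausible, and a comparison of distal pairs would size it, but nothing here suggests it accounts for everything.

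So we report that the nuclear factor I motif was 2.0 times as frequent in chimpanzee-specific regions as in neighbouring shared regions (30% versus 15%; approximate 95% CI 1.7–2.4), a difference of 15 percentage points (about 11–19). For the final intervals, we use the actual discordant count or bootstrap whole pairs. These describe an association across regions in the animals sampled, without showing that the motif causes opening.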